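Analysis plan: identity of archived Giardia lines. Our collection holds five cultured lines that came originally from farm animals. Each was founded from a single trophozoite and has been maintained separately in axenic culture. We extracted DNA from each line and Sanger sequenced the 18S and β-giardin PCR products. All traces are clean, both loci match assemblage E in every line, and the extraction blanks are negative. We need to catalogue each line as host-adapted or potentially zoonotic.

Agreement between these loci can mislead when a specimen contains several assemblages, as faeces may. Both PCRs can favour the host-adapted member and leave a zoonotic one, particularly B, unseen. These lines, however, each descend from one cell, so there is no co-infecting population for the primers to overlook.

We will therefore type them in the usual way. We will trim the reads, align them with reference sequences and accept the concordant assignments. All five lines will be catalogued as assemblage E, host-adapted, and no further loci are needed.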